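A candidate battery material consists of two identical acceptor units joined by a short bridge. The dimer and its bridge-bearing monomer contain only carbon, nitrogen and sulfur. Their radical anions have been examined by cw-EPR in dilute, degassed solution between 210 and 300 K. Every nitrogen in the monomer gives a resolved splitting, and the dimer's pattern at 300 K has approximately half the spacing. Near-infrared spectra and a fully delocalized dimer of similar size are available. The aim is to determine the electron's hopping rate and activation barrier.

These molecules contain no hydrogen, and all their nitrogen couplings are resolved. The abundant isotopes of carbon and sulfur have no nuclear spin, so the monomer's lines conceal no significant hyperfine structure.

In proton-bearing radicals, unresolved couplings can make up much of the apparent width. Hopping narrows that contribution by up to √2, so the couplings must be measured and exchanged explicitly. Here there is no such contribution to average. ENDOR is unnecessary, and the usual nitrogen-only analysis applies with the monomer's measured widths.

1. Compare the near-infrared bands of monomer and dimer to confirm that the electron is localized. Halved EPR splittings alone cannot distinguish hopping from coherent delocalization, for which this model does not apply.

2. Fit the monomer spectrum at every temperature to obtain the g value, nitrogen couplings and line width.

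3. Construct two equally populated sites with these parameters. Each nitrogen couples to the electron only while its own site is occupied.

4. Fix the couplings and widths, and fit the hopping rate, k, to each dimer spectrum. As a check near fast exchange, the added broadening should follow 1/T₂ ≈ Δω²/(8k), where Δω is the angular frequency difference between sites for a given arrangement of nuclear spins. If no exchange broadening is detectable, report only a lower bound on k.

5. Find the rates on either side of the optimum that raise the root-mean-square deviation by 5%, and use them to gauge the uncertainty.

6. Record the delocalized dimer under the same conditions. Exclude temperatures at which it broadens, because slow tumbling could then be mistaken for slower hopping.

7. Plot ln(k/T) against 1/T for the remaining temperatures. The slope equals −ΔH‡/R, where R is the gas constant and ΔH‡ is the activation enthalpy.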